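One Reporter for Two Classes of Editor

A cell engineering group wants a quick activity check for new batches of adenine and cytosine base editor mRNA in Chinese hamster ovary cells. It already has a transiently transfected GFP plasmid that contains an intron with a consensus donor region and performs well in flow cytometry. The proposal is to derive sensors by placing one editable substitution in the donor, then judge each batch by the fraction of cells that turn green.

Begin by changing both donor bases, so that the unedited sensor carries two hits. One substitution between consensus flanks generally leaves a large fluorescent population, giving editing little room to add signal. Continued U1 pairing and plentiful plasmid probably explain this departure from natural genes.

The same tolerance makes a shared sensor possible. Choose a double mutant in which adenine editing repairs one position and cytosine editing repairs the other. Either product retains a single hit and should fluoresce.

The evidence covers one intron in human and mouse lines, so test it in hamster cells. Transfect several candidates, their cloned products, and the parent with a marker but no editor. Keep a candidate that sits at background and has two strongly positive products.

For each batch, calculate activity as percent positive with editor divided by percent positive for the matching cloned product, under the same gates. Record brightness as well. Confirm that nickase alone leaves cells dark, and sequence edited reporters. Clone and test any bystander products, because nearby exon edits can extinguish GFP.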